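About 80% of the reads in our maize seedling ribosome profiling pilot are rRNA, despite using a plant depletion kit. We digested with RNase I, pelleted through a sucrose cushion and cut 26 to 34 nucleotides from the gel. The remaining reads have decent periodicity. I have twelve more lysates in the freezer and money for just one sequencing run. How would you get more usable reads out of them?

I'd make custom depletion oligos from your pilot reads. Kits designed for longer RNA miss many RNase I fragments, and a few species usually dominate.

Map the pilot to maize cytosolic, plastid and mitochondrial rRNA, and rank the fragments. Order antisense oligos with 5' biotin-TEG against the top 15 to 30, check them against maize mRNAs, and pool roughly by target abundance. Removing 90% of the rRNA would take you from 20% to about 70% non-rRNA reads.

Deplete after linker ligation, starting with about a tenfold molar excess of oligos in 2x SSC. Heat to 80°C for two minutes, cool slowly to 37°C, hold for 15 minutes, then capture with enough magnetic streptavidin beads to bind all the oligo. Keep the supernatant. I'd avoid RNase H methods, which can damage footprints and blur periodicity.

Leave the digestion and gel cut alone, since they work and changing them changes the contaminants. Test on leftover pilot material or one lysate aliquot, comparing depleted and undepleted libraries by qPCR for the main offenders, before committing all twelve.

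If rRNA remains high, repeat the subtraction or treat the finished libraries with Cas9 and guides against those fragments. Include UMIs, keep PCR cycles low, and ask whether your facility can spike the pool into another run as a cheap final check.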